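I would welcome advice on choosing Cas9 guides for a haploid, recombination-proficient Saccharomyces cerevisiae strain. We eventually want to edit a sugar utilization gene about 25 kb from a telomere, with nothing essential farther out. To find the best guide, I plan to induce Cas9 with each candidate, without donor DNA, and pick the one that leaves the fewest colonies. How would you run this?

First establish that cutting there kills. In fission yeast, nearly all cells survive a break beside gal1, near a dispensable end, likely by recombination between repeats. Your locus might also heal, making good guides look poor.

Search tens of kilobases each way for repeats. Using a known active guide there, measure early cutting by qPCR across the site, normalized to an uncut locus. Count induced and uninduced colonies, with no-enzyme and no-site controls. If cutting looks weak, check induction and repeat. If counts drop sharply only with enzyme and site, use calibrated survival. If cut cells plate normally, rank guides by Southern blot.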